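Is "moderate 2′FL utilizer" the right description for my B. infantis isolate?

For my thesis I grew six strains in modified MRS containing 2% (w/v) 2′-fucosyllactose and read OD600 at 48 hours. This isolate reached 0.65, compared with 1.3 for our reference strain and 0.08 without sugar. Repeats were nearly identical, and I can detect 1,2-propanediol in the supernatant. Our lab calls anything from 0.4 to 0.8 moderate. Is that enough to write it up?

Best answer: A reading like yours can arise in two ways. The strain may have a modest yield at any concentration, or it may grow densely on less sugar and be past its optimum at 2%. People choose 2% expecting yield to level off, but it can decline, leaving the reading short of the maximum by almost half. Both cases give reproducible numbers. Propanediol won't separate them, because it can stay steady while biomass changes substantially.

You can separate them with a concentration series, and the lower doses matter most.

1. Prepare 2′FL at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% in equally strong medium. Inoculate your reference and test strains equally, adding no-sugar and lactose controls.
2. Collect full curves from biological triplicates for roughly 72 hours. Your 48-hour reading could miss a second growth phase.
3. Graph blank-corrected final OD against dose. Use a dose near the peak, plus one other, for further screening. Start by looking around 0.6–0.8%, but follow your data.
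4. For every strain headed for a weak or moderate label, calculate shortfall = 1 − (OD at screening dose / peak OD), and verify the peak in a separate experiment.
5. Give each OD with its dose, identify the peak, and state whether the strain moves category.

If yield does fall, don't write it off as acidification, since a simple acid limit would give a flat response. Check pH before and after growth, assay residual sugar, titrate lactose alongside, and test another source of 2′FL. The decline has little evidence behind it so far and no known mechanism, so your isolate could really be moderate, and no correction factor can settle that.

If you can't do more bench work, drop the label and write that it "reached OD600 0.65 on 2% 2′FL, which may underestimate its maximum yield."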